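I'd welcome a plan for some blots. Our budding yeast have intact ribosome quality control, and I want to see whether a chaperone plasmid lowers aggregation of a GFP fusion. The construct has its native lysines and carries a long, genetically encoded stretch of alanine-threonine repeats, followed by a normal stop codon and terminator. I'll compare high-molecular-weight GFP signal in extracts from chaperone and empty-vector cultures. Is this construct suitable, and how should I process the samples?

Your construct is suitable as it stands. The reporter needs special thought when aggregation depends on Rqc2 adding CAT tails to a stalled chain in cells with active Ltn1. Ltn1 marks such chains for degradation on their lysines, and even lysine-free versions can gain tails without showing aggregates. Your repeats are encoded in the gene, and translation ends at a normal stop codon. The fusion aggregates without stalling or Rqc2, so you can keep its lysines and do without a stall trigger.

I would run the comparison as follows.

1. Grow independent transformants carrying the chaperone plasmid or empty vector, using the same medium and harvesting at the same density. Include GFP without the repeats as the soluble reference, and cells without GFP to reveal antibody background.

2. Lyse all samples in the same way and clear them gently, for example for five minutes at 1,000 g. Aggregates pellet at 16,000 g, so a hard spin would discard the material you want.

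3. Boil in SDS, load equal amounts of total protein, and transfer the gel right up to the wells. Trimming off the top can remove the slowest species.

4. Probe for GFP and use exposures that are not saturated. Look for slow material that is present with the repeats and absent from plain GFP. If the empty-vector sample shows none, check expression, extraction and transfer first.

5. Express the slow signal as a fraction of all GFP signal in each lane. Report total fusion levels too, so that lower expression is not mistaken for reduced aggregation.

You do not need to show that the smear disappears in rqc2Δ cells. That test validates tails added at a stalled ribosome, and your encoded repeats will be made either way. Go ahead with the existing fusion in your current strain.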